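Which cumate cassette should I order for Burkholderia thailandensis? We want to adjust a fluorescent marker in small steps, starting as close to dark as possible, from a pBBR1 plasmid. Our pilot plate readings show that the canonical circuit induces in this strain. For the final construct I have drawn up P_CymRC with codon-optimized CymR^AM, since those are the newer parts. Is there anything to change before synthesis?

Best answer: Change two codons so that residue 110 is serine and residue 171 is alanine, as in wild-type CymR. Leave the promoter and remaining optimized cassette alone. The evolved residues, Gly110 and Val171, give sensitivity to low doses at the cost of higher background and fewer usable steps. Either causes leak, so replace both. This hybrid should be darker uninduced than the evolved or canonical circuit. Evidence covers only one backbone in two species, so confirm the order in your strain with cumate titrations and western blots of uninduced cells.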